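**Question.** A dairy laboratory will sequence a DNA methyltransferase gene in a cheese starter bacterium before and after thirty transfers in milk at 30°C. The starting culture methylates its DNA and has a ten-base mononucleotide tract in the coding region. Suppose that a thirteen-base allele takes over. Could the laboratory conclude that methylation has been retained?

**Model answer.** The claim concerns an outcome, but the evidence concerns a step towards it. Such evidence is optimistic, because later steps can fail unseen. In Hydra, gadolinium produces more fluid-engulfing cups but no detectable rise in filled vesicles, possibly because the cups stall.

Here the preserved frame permits a complete protein, but one with an extra residue, so a loss of methylation could be missed.

Three added bases can be enough to switch an enzyme off, as happens, unexplained, with one extra glycine in a phosphorylcholine transferase. Whether this methyltransferase is equally sensitive is unknown, so record "in frame, function unresolved". Measure methylation in several independent thirteen-base isolates against ten-base and frameshifted controls, rechecking their tracts. Conclude retention only if methylation is consistently found.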